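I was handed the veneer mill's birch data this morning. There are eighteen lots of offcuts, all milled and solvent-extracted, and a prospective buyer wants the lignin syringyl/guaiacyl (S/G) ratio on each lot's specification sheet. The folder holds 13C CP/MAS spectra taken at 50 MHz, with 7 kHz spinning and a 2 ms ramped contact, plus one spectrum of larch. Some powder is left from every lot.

My first thought is to scale the larch at 148 ppm and subtract it. That would sort the lots tolerably, but the buyer needs actual values, and these would come out about half size and squeezed together. Softwood has a 153 ppm shoulder that probably cancels genuine S intensity. I need a constrained fit.

First, I can reasonably assume that S and G cross-polarize equally at these settings. With a higher field or faster spinning, I would verify that or ask for multiCP.

Second, I'll place S carbons 3 and 5 at 153 ppm, and G carbons 3 and 4 at 148.5 and 146.5 ppm. Anything else reaching into my window gets a peak too.

Third, I need good starting values, because overlapping fits depend on them. I'll begin with pseudo-Voigt shapes, 90% Gaussian and 10% Lorentzian. Two-dimensional carbon correlation spectra of enriched wood would be the best source of positions and widths. Having none, I'll estimate widths from the larch and my most S-rich lot, and note that this substitute is untested.

Fourth, I'll fit one ordinary lot, allowing about 0.1 ppm of movement and small adjustments to widths and shapes.

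Fifth, and most important, I'll hold all those values fixed and fit the eighteen spectra by amplitude alone.

Sixth, I'll compute S/G = A(153) / [A(148.5) + A(146.5)] from the fitted areas. Both units supply two carbons, so there is nothing to correct.

Seventh, I'll repeat everything about seven times from different starts, spanning 90% to 10% Gaussian, and list means and standard deviations. I expect deviations around 0.1–0.2, which tell me about the fit's sensitivity and cannot establish accuracy.

Finally, I'll inspect residuals for the top and bottom lots. The support for this approach comes from poplar, and other labs' findings are uneven, so I'll send several powders for HSQC. Agreement would be reassuring, though HSQC is only semi-quantitative. I won't calibrate to thioacidolysis, which sees only ether-linked units and tends to read high.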